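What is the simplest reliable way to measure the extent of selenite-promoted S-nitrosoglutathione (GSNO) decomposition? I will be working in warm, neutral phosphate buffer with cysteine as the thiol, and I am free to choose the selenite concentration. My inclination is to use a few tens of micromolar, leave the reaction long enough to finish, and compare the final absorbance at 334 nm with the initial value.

Use 0.5–3 µM selenite and record a time course. Once selenite reaches about 10 µM with cysteine, the fall at 334 nm is followed by a rise from secondary products. Waiting for completion then makes a finished reaction look stalled, even after a 500 nm background correction. Don't assume that doses between 3 and 10 µM escape this.

Take a starting spectrum of GSNO by itself, then add selenite followed by cysteine. Scan twice a minute for half an hour, and do the same for mixtures lacking selenite or GSNO. The GSNO-free run shows product absorbance, but may not be a valid blank to subtract. Define A as A334 − A500 and estimate the extent as (A_start − A_min)/A_start, looking at the spectra to confirm that the GSNO band fades.

The low-dose reaction is slower, and its extent belongs to that dose only. At tens of micromolar, you could report just a lower bound at the minimum, with its time. Since the choice is yours, run the time course at 1.5 µM.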